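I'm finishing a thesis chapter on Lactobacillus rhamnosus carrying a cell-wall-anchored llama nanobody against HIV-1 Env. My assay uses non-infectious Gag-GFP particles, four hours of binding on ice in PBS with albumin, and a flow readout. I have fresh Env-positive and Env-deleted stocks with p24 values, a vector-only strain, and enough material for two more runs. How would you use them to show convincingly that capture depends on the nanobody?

Spend the first run testing every strain and particle pairing with and without 50 mM methyl-α-D-mannopyranoside during binding. In albumin alone, your Env-deleted stock may be the stickier one and hide genuine capture. Its producer-cell glycoproteins are thought to bind bacterial lectins, for which this sugar competes. Anticipate about four to six times less Env-deleted binding with capture largely unchanged, although the evidence is slim enough to warrant checking. If that holds, repeat in sugar for your second run. Present all four values, attributing the Env-positive signal above vector-only cells to the nanobody.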